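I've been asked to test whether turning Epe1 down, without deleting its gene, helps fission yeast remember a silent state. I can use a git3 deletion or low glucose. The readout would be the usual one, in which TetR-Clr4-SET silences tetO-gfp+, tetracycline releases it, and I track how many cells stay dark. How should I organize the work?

Both options look like substitutes for epe1Δ because they increase silencing outside the mating-type boundary. But both leave this reporter less silenced before tetracycline, so cells could finish green without any failure of inheritance.

My first job, then, is to run the untreated cultures beside wild type in normal glucose, with one set of cytometer settings and one size gate. Rescaling to the starting off fraction can't give them equivalent chromatin. Wherever the GFP distribution sits reproducibly higher, I'll write up weaker initial silencing and say that this assay leaves inheritance open.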